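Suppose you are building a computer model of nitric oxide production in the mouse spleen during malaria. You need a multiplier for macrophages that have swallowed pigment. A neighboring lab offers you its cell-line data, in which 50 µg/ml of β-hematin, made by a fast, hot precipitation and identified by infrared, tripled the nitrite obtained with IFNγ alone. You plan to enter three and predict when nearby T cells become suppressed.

Your prediction would inherit that lab's chemistry. Hurried synthesis tends to give clumps of tiny crystallites with extra potency per microgram. With parasite-sized crystals, expect a multiplier nearer two. Should you enter two, then? Not yet, because real pigment carries lipids and may stimulate more than acid-precipitated powder, though support for that is slim. Ask for a slowly acidified, stirred preparation, shown by electron microscopy to measure 0.8–1.0 µm, and have it assayed against natural pigment at matching heme doses. Only then will you know which way to move your multiplier.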